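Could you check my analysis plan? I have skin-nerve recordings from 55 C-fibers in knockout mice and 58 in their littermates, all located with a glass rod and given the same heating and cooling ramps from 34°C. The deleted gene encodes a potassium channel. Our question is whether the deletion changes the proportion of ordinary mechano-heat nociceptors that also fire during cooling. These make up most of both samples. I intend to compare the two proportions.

Your question concerns ordinary mechano-heat nociceptors, a common type that the rod samples well. Around 50 units can miss a sparse class of strong cold responders, so a claim about all the cold sensitivity left in the skin would need an additional ice search from a warm baseline. Your claim does not depend on such a class.

Go ahead as planned. In each genotype, divide the cold-responsive mechano-heat units by all mechano-heat units tested. Report the difference with a confidence interval that accounts for clustering by mouse, and name the fiber type in your conclusion.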